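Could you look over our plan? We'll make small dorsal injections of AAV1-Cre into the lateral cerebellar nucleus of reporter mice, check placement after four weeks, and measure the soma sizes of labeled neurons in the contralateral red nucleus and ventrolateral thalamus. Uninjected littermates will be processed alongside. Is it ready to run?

Most people would ask about reporter expression without Cre, but your littermates will reveal that.

More interesting is that you infer a cell's input from a permanent mark, made by something that can spread. Such marks mislead when a second source could explain them and nothing independent vouches for the first. With this injection, vector can infect parabrachial neurons despite a neat spot, probably by following the superior cerebellar peduncle. That is why labeling in reuniens or the amygdala can't simply be called cerebellar.

Your two regions, however, are classic targets of the lateral nucleus, established by conventional tracing. Their connection doesn't rest on your label, and the leak matters little there. Run the plan as written, with your usual placement check, and measure the cells.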